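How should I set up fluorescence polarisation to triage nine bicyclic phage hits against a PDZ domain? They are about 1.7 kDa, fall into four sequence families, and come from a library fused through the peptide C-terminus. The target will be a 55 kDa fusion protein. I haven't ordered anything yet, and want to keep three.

Best answer: People usually worry about too small a polarisation change, but 1.7 kDa binding to 55 kDa is an ample size difference.

Think instead about judging small molecules through dyed copies. Extra bulk or charge can disrupt binding while everything else looks normal. With small secreted fungal proteins, a tag that spares one can inactivate its relative, for unknown reasons, although the dead fusion still reaches the right compartment.

Your tempting precedent is the end that held the phage, and trusting it could cost you your best hit. That end isn't necessarily safe for dye. C-terminal fluorescein can make a bicycle look micromolar when its N-labelled and unlabelled forms are nanomolar. The evidence is thin, so don't assume that N-terminal labels always win.

Order all three forms, or one labelled form plus unlabelled if money is short. Titrate target into about 1 nM conjugate, and pick your three on unlabelled affinity, measured by competition or surface plasmon resonance.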